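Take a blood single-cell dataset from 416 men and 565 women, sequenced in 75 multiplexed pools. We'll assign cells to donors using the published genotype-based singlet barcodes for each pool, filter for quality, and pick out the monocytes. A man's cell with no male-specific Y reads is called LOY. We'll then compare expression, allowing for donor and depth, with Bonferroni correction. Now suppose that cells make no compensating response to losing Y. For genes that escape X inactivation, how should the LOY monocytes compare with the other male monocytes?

A man's cell has one active X whether or not it keeps its Y, so there is no inactive X to escape from. If I nevertheless found escape genes raised in LOY cells, I'd suspect female cells assigned to men. They would pass quality filters, lack Y reads and all land in the LOY class.

How many would that take? Most escape genes are only roughly 1.1 to 1.5 times higher in female cells, so even a 10% rise would need a fifth or more of my LOY cells to be female. Genotype-based singlet assignment should keep errors far below that, provided I match barcodes within each pool. I can check using XIST, which would reveal even slight contamination. Ambient female RNA reaches both classes in a pool, so it shouldn't create much difference either.

I therefore expect X-specific escape genes, such as DDX3X, KDM6A and EIF1AX, to be essentially unchanged in LOY monocytes, with XIST remaining off. Pseudoautosomal genes such as CD99 and CSF2RA need listing separately. They also escape inactivation, but lose their Y copy, so they should fall towards half, with the drop softened by cells falsely called LOY through dropout.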